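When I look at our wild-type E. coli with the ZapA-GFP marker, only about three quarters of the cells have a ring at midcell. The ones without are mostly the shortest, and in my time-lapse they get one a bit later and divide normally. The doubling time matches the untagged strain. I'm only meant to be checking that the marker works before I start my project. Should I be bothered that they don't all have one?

No, that's what a working marker looks like. ZapA follows FtsZ, which takes a while to assemble into a ring after birth, so the youngest, shortest cells often lack one. Three quarters is a perfectly reasonable fraction, and it shifts with medium and growth rate, generally falling in slower cultures.

You've also done the checks that matter: the ringless cells go on to form rings and divide, and the tag doesn't change the doubling time.

Save a few representative images and note the ring fraction, medium, temperature, OD and exposure as your baseline. Sample at the same OD in later comparisons, because rings become scarcer as cultures approach stationary phase. Then go ahead and start your project.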